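Questionnaires on body illusions are designed to measure whether a rubber hand, brushed alongside a visible real one, feels like one's own. A wrong-sided rubber hand lowers that feeling, but people still report touch on both. Averaging the ownership and touch answers can therefore obscure the effect.

Cell extracts do their own averaging. In kidney cells without Rac1, the contraction regulator RhoA is too active shortly before division, but cells at other stages wash out the excess. Whenever one number covers components that respond differently, a large specific change can pass for a negligible one.

**Worked case**

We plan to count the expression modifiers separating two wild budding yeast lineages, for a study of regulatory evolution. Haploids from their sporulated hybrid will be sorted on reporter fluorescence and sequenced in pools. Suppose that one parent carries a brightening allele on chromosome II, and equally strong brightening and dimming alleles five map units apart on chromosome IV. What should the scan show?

Chromosome IV supplies the composite score here, with two alleles in place of two ratings or several stages. These go beyond dilution, because they subtract. An effect a linked to an effect b appears as a + b(1 − 2R), where R is the recombinant fraction. At R = 0.05, each retains a tenth of its strength. We might count only chromosome II, and underestimate divergence.

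Separating alleles takes crossovers. Three meioses nearly double this pair's signal, which may lift it into view. Because such pairs are probably widespread, intercrossing can improve detection as well as resolution. Add two rounds of random mating and sporulation, in large, unselected populations, and give them priority over repeated sorts, which mainly enlarge exposed signals. Since results elsewhere are inconsistent, verify the gain against identically sorted first-meiosis progeny.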